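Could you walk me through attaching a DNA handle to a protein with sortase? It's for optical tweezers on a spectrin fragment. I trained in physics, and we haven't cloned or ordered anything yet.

I would use sortase to put a small click chemistry group on the protein, then click on the DNA. Sortase recognizes a five-residue motif near a protein's C terminus and swaps whatever follows for a peptide beginning with glycines. It needs a large excess of that partner, which is easy with peptides but impractical with long DNA.

You need two attachment points, so order a gene encoding an N-terminal AviTag, the spectrin fragment, a short flexible linker, the sortase motif, one extra glycine and a His tag. Use published repeat boundaries, since truncated helices destabilize spectrin. Express it in E. coli, purify on nickel resin and biotinylate the AviTag with the enzyme BirA. Also order His-tagged pentamutant sortase, a triglycine peptide with a C-terminal azide, and two PCR primers, one with 5′ DBCO (the azide's partner) and one with 5′ digoxigenin.

Mix 50 µM protein, 2 µM sortase and 1 mM peptide in 50 mM Tris pH 7.5, 150 mM NaCl and 10 mM calcium chloride for an hour at room temperature. Pass this over nickel resin, which retains sortase and unreacted protein. Remove free peptide thoroughly by gel filtration, since it would consume your handle, and confirm the product by mass spectrometry.

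Make a 1 to 3 kb handle by PCR, purify it and incubate about 200 nM with 10 µM protein overnight. Keep sodium azide preservative out of every buffer. Modest yields suffice because only complete molecules tether between streptavidin and anti-digoxigenin beads, but remove free protein by gel filtration so it does not occupy the streptavidin. A single tether should show your handle's contour length, with roughly 30 to 35 nm added per unfolded repeat.

If the protein sticks to its bead, add a second, biotinylated handle through a streptavidin bridge. If your fragment lacks cysteines, adding one at each end and coupling maleimide oligos is a well-established route to two handles without sortase.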